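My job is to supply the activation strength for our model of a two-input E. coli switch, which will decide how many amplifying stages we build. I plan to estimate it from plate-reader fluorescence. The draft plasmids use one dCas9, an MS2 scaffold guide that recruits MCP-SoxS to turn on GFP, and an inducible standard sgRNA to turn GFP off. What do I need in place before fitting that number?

I need MS2 on both guides, or I risk buying extra stages to compensate for crippled activation. A plain sgRNA on the same gene leaves activation very weak, even uninduced. Matching scaffolds restores it, and the off guide still represses when bound downstream of the promoter.

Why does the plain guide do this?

The cause is unsettled. It may outcompete its partner for dCas9, and leaky expression could explain the uninduced effect.

Results differ between labs, so I'll compare activation with the off guide induced and uninduced, with and without its site. I'll fit the matched version once it passes.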